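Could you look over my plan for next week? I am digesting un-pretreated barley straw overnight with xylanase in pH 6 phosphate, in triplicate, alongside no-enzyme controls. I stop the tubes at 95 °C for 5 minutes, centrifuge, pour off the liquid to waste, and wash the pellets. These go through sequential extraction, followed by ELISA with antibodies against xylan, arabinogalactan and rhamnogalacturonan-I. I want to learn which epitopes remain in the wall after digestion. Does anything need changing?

Your plan can go ahead with its heat stop. Heating is a concern when you profile the liquid from un-pretreated biomass, where it can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably by precipitating protein-linked glycans. You are discarding that liquid and measuring the residue, and brief heating barely changes the profile of un-pretreated solids.

1. Stop digests and controls together at 95 °C for 5 minutes, so that they have the same incubation time.
2. Wash all pellets equally to clear away soluble digestion products, taking care to retain fine particles.
3. Run the same extraction series on each pellet, with a constant ratio of extractant to solid.
4. Measure total sugar in each extract, and coat equal amounts, such as 300 ng of glucose equivalents per well.
5. Subtract the plate blanks, and compare each digested extract with the matching no-enzyme extract, judging differences against the spread of your triplicates.

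Report the sugar recovered per gram of starting straw beside the antibody signals. Equal loading shows the composition of each extract, so you also need its yield to judge how much remained in the wall.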